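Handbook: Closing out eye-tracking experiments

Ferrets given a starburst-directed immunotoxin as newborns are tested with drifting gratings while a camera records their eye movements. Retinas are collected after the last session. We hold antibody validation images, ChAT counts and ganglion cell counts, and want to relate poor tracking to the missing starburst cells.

Count horizontal cells before assigning the deficit to starburst loss.

1. Stain vertical sections for calretinin and inspect every layer. An antibody that stains selectively can still deliver a toxin that depletes horizontal cells as badly as its target.

2. Calculate 1 − (treated density / control density) for each class at matched age and eccentricity, because totals hide sparse populations.

3. Verify losses with calbindin, since fading expression resembles death.

4. If another class is substantially depleted, attribute poor tracking to the treatment, because a mixed lesion cannot isolate the starburst role.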